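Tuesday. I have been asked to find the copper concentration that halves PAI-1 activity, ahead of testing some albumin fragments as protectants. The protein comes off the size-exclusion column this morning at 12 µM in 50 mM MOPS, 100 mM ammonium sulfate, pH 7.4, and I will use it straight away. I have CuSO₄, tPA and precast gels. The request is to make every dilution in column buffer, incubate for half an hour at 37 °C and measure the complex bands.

Is there any reason not to use one buffer throughout? There would be if it were the stabilising kind with 250 mM ammonium sulfate. That much salt shields PAI-1 from copper inactivation and pushes the 30-minute midpoint beyond 1000 µM, so it has to be lowered for the challenge. But this column runs in 100 mM, which is already where I want it. I will follow the request as written.

I will keep the fraction on ice while setting up, then incubate 4 µM protein with zero and 5–1000 µM CuSO₄. Copper acidifies the solutions a little, so I will correct their pH first. After exactly 30 minutes, each tube gets equimolar tPA and goes onto a non-reducing gel.

The copper-free tube must spend the same time at 37 °C, since it will lose about a quarter of its activity unaided. I will subtract background, divide every complex band by that control and interpolate 0.5 against log copper. Around 150 µM is plausible, but that estimate is thinly supported, so I will use my own curve.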